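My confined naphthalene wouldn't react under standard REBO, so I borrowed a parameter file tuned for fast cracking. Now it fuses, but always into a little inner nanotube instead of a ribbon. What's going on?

The borrowed file is most likely stripping hydrogen too easily. A ribbon stays open because hydrogen caps its edges. If the parameters speed up cracking by weakening carbon-hydrogen bonds too far, those edges become bare, and the confined strip curls and joins them to form a tube. Standard REBO has the opposite problem: hydrogen stays bound and blocks fusion, so naphthalene can need tens of nanoseconds to react even near 3000 K. The useful window between them is narrow.

I would check three things, in this order:

1. See whether hydrogen loss precedes curling by plotting the H/C ratio of the largest fragment. Naphthalene starts at 0.8, and a narrow ribbon should keep roughly 0.3 to 0.5. A slide towards zero before closure points to bare edges.
2. Check that the total hydrogen count stays constant. Cracking inputs sometimes include a routine that deletes light gases, and open tube ends also let hydrogen escape. Disable any deletion and use a periodic or capped host.
3. Compare the file with the standard one. The isolated C-H well depth is normally 4.53 eV, and much below 3.7 eV is probably too weak. Altered carbon cutoffs or bond order terms can also break the rings into small fragments that reassemble against the wall as a tube. In that case, you will see chains rather than fused naphthalene units early on.

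The quickest direct test is to put a ready-made, hydrogen-terminated ribbon in your host and heat it under each parameter set. If it sheds hydrogen or closes only with the borrowed file, the parameters are responsible. If it fails with both, lower the temperature.

For production, I would return to standard REBO-II, with a Lennard-Jones term between host and guests, and raise only the attractive C-H exponent β from 1.4344 to about 1.54 Å⁻¹ (a 3.8 eV bond). Pack densely, keep all the hydrogen, and run several seeds for 1 ns at 3000 K with a 0.1 fs timestep. Naphthalene's best value may differ, so scan 1.50 to 1.57 in steps of 0.01, judging by hexagon count, flatness and retained hydrogen. Tuned runs won't establish real rates or which product is favoured.

For unmodified chemistry, use standard REBO or AIREBO at 2800 to 3000 K and about 0.2 fs, allowing 50 to 100 ns. If nothing starts, remove one hydrogen from a few molecules to seed radicals, and report that you did so. The fallback is a ReaxFF set validated for aromatic pyrolysis, after it passes the same ribbon test.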